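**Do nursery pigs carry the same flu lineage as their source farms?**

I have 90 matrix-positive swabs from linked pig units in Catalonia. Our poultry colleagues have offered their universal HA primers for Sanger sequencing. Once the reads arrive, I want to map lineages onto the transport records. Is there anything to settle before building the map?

**Best answer:** European swine HA lineages differ enough that universal primers established on avian viruses can fail on most swabs, however strong. Your map could be largely blank.

Rather than adding degeneracy, give avian-like H1, human-like H1, pandemic H1 and H3 their own pairs, designed from current regional alignments. Match the 3′ ends closely and amplify 180–230 bases across the cleavage site. Combine all four pairs in one RT-PCR, each primer at 0.2 µM, then sequence. Support for this is modest, so try known positives of each lineage first.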